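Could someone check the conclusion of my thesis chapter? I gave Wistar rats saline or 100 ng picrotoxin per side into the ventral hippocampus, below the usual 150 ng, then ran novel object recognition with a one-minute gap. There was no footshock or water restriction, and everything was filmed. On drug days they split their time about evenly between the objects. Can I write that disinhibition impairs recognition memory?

Rescore your films for seizure signs and sample exploration before writing that. The usual dose is described as subconvulsive, yet both it and yours can make most rats shake and reduce sampling, stress or no stress. Those are your leading alternative explanations.

Count wet dog shakes, facial twitches, wild running, clonic movements and loss of posture, especially 5–30 minutes after infusion, and report them for every animal. Drop rats with convulsions or under 5 seconds of exploration in either phase. Compare (novel − familiar)/(novel + familiar) between treatments, and see whether the decline follows the remaining signs. Compare sampling time and line crossings too.

If you find signs or reduced sampling, write "impaired novelty preference", state the confounds and pilot a lower dose. Clean footage still can't exclude nonconvulsive seizures without electrophysiology.

Don't argue that one minute is too short to need the hippocampus, either. Dorsal inactivation can impair performance at that gap, so add counterbalanced muscimol. Different labs get different outcomes, which is why you should verify all this in your Wistars.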